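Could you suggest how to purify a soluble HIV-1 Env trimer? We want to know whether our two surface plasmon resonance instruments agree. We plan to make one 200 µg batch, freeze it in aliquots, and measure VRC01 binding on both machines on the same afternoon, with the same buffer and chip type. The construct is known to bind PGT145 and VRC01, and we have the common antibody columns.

Use an ordinary PGT145 column followed by size exclusion if that is your routine, for the following reason. Capture keeps only part of a mixed population, which misleads when that part is taken to represent the whole, or is compared with a differently chosen part. With Env, even native-looking preparations can differ far from the column antibody's site, probably through glycan selection. Apex capture on PGT145 lowers one trimer's binding of VRC01 at the CD4 site, relative to 2G12 or PGT151 capture.

That may well happen to yours. But both machines will receive the same molecules, so any shift is common to them and cannot create a disagreement. Purify the batch once, mix the trimer fractions before dividing them, and run the same VRC01 dilutions at the same capture level on each instrument.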